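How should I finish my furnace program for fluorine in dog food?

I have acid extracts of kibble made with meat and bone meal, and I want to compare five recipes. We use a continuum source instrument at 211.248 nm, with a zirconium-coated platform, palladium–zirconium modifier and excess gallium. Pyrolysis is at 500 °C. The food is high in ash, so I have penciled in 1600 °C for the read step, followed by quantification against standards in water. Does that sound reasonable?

Turn the read step down to the lowest range that makes GaF efficiently. To find it, run a kibble extract and a standard at intervals between 1000 and 1600 °C, and pick a point a little above the temperature giving the largest signal. You will probably land on 1300 °C.

High ash is a reason to avoid extra heat. Calcium from bone can be harmless at 1300 °C yet leave you about 20% low at 1600 °C, most likely because calcium atoms take up fluorine as CaF. Meanwhile, phosphate produces absorption over your line, and that positive error increases with temperature. Your water standards experience neither effect. The percentage is a rough guide from sparse evidence, so try known fluoride solutions with and without each interferent on your furnace.

Next, dilute to around 0.1 mg/L fluoride and prepare an equally diluted portion containing an extra 0.1 mg/L. Using peak areas, the diluted concentration is 0.1 mg/L × (sample − blank)/(spiked − sample). If the background still looks densely structured, dilute more, as far as your blank allows, since the spike cannot fix phosphate overlap.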